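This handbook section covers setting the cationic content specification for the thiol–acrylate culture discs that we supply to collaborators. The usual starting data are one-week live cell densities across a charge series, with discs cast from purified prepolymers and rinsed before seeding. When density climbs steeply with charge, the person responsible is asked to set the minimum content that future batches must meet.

1. Postpone setting the limit, because high charge can conceal inhibition in rinsed gels, probably caused by leachable residues.
2. Dialyze cured discs across the series, including neutral ones, for several days with fresh water daily, since prepolymer purification leaves curing residues untouched.
3. Seed them beside rinsed discs, disinfected identically, so that only dialysis differs.
4. Compare cationic-to-neutral density ratios on day 7 using the recipient's cells, because evidence beyond one line is lacking.
5. If neutral discs recover fully, specify dialysis instead of a minimum charge, since colonization does not require charge.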